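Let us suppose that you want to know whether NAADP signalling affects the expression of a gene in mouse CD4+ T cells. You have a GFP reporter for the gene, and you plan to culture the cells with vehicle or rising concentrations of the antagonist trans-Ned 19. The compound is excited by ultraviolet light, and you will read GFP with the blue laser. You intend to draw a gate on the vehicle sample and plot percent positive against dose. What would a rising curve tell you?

On its own, it would not tell you that the gene had been induced. Trans-Ned 19 adds signal to the GFP channel in these cells even when you never use the UV laser. My own view is that we are seeing light from the compound itself. Now picture a negative cell sitting just below your cutoff. Make it a little brighter, leave the cutoff where it was, and the software calls it positive although it has made no GFP.

So the control that matters most is a cell that cannot make GFP. First, take CD4+ T cells without the reporter and culture them with vehicle or your highest dose. Second, handle and acquire them exactly as you will your samples. Use your own cytometer, since I would not count on every instrument seeing the same thing. Third, draw a gate on the vehicle cells and apply it to both tubes. Ask whether the treated histogram has moved, and whether more of its tail crosses the line.

If the tubes match, keep your common gate. If they differ, I cannot promise that separate gates will give you a better answer, but they are a sensible way forward. Leave the UV laser and the BUV395 channel unused. Load cells lacking the reporter with every concentration in your series, under the same culture conditions and for the same time as the reporter cells. Set a cutoff on each of these negative samples by one consistent rule. Then apply each cutoff only to the reporter cells that received that concentration.

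Please do not conclude that every increase is false. Under Th17 conditions, partly inhibitory doses of this compound raise the fraction of IL-17A reporter-positive cells even with matched gates. Put the cells without the reporter on your first plate, and let them decide how you gate before you draw the curve.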